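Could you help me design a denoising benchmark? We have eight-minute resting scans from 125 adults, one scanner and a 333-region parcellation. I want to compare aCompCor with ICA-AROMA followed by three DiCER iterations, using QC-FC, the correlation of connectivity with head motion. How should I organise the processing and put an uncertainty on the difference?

One contender gives a different output each time it runs. Variation between runs is invisible within any one of them, so internal error bars come out too narrow. Likewise, rabbit cohorts given an identical vaccine can differ in antibody potency, for unknown reasons, and so fake a difference between vaccines.

Your source of variation is ICA's random start, which could favour either pipeline. It doesn't average out across participants, and DiCER amplifies it. At your sample size, mean QC-FC can shift by around 0.1.

Run AROMA about ten times with different recorded seeds, confirming that the decompositions differ. Re-estimate tissue signals, DiCER regressors and QC-FC each time, and report the mean and range. Run aCompCor once, and call the ranking run-dependent if it lands within that range. For sampling uncertainty, use a paired participant bootstrap of the run-averaged difference.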